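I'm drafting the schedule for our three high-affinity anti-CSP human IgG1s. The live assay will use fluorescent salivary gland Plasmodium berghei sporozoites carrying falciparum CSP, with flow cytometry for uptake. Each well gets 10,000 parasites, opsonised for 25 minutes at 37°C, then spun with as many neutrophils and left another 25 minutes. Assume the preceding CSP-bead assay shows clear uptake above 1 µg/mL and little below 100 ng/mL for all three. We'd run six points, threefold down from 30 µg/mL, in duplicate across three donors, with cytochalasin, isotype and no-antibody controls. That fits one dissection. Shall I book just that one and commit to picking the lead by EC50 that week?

The cytometer will count neutrophils carrying parasite fluorescence. To turn that into a ranking, the fluorescence must represent antibody-driven uptake, and the doses must trace enough of each curve to locate its midpoint. Cytochalasin addresses surface attachment, the isotype and no-antibody wells establish background, and three donors give some protection against Fc receptor variation. The parasites carry falciparum CSP, so the target is appropriate.

The unshown link is that the bead results tell you where the live curves lie. Your doses are 30, 10, 3.3, 1.1, 0.37 and 0.12 µg/mL. Even if the bead response transferred exactly, four points could sit at or near the plateau, with only two covering the rise. It may not transfer at all. Beads display a fixed coating at a density set by the coupling, whereas sporozoites are elongated, motile cells with a dense CSP coat that they can shed. High-affinity antibodies binding many repeats on only 10,000 targets could saturate uptake below your lowest dose. Alternatively, shedding and substantial antibody-independent uptake could shift the response upwards or leave very little signal above background.

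In either case, you could get well-controlled but nearly flat curves, with EC50 values determined mostly by the fitting assumptions. Duplicates and extra donors cannot supply a missing plateau. Spreading six points more widely would help locate the response, but would leave too little resolution to separate three antibodies that already look alike on beads. Because replacement sporozoites depend on infected mosquitoes prepared weeks ahead, discovering this with only one dissection booked would be expensive.

Book two dissections and hold off promising a lead in the first week. Use the first for all three antibodies with one donor and your existing controls, in tenfold steps from 100 µg/mL to 1 ng/mL. If there is a clear rise and plateau, centre the three-donor threefold series on that rise for the second dissection. If uptake barely exceeds background, drop uptake EC50 as the selection criterion and use the second batch to compare inhibition of hepatocyte invasion.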